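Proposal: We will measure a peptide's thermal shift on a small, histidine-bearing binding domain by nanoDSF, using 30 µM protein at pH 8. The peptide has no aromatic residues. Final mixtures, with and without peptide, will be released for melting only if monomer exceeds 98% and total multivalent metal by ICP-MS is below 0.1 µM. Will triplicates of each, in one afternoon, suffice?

Review: Ligand fluorescence is the usual objection, but a peptide without aromatic residues will not compete with the protein's signal.

The design does treat a sample with nothing added as having nothing bound. That can fail when an unnoticed partner stabilises the folded state. Surface histidines, even on proteins with no metal site, can capture stray zinc, which may raise Tm and would ordinarily justify comparing untreated samples with Chelex-treated protein and peptide.

However, there must be enough metal to occupy an appreciable share of the molecules. Your release limit allows at most one ion per 300, far too few to move the main transition. Because it applies to the final mixtures, it covers the buffer and peptide too.

One afternoon is enough. Run the six capillaries at matched concentration and ramp rate, and report the difference between the mean Tm values with its uncertainty.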